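A weak response to the chitin fragment CO8 might seem to show that Medicago roots are insensitive to it. In fact, root enzymes chop it into less potent pieces within minutes, so the cells meet less than was applied. An enzyme inhibitor slows the loss and reveals greater sensitivity.

The general point is that a mixture's composition holds only as long as nothing in it is still at work.

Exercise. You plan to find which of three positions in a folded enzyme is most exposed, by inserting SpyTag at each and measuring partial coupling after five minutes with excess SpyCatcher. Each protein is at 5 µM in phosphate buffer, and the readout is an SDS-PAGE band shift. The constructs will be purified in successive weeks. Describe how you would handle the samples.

Solution. Reactive components remain together after the moment of interest. Given time, such mixtures lose their starting form and accumulate products. Here SpyCatcher consumes free tag, as the root enzymes consume CO8. Any coupling after sampling would make a position look too exposed, especially in the oldest sample, and unfolding the enzyme could even uncover a buried tag.

You would expect boiling in SDS to end the matter, but conjugate can apparently keep forming in stored gel samples, possibly through refolding of SpyCatcher. Unlike the root assay, this one lets you separate the reactants promptly, so you need no inhibitor. Prepare a gel before each reaction. At five minutes, add SDS buffer, heat for five minutes at 95 °C and run at once. Include an equal loading of that construct unreacted, and calculate coupling from the fraction of the unshifted band that has disappeared.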